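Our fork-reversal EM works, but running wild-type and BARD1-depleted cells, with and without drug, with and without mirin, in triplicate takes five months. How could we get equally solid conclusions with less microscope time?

I'd keep three biological replicates but reserve them for the comparisons that carry the conclusion. Assuming your claim is that BARD1 protects reversed forks from MRE11, those involve three drug-treated samples: wild type, depleted, and depleted plus mirin. Add untreated depleted cells in triplicate if you also want to claim a change in induction, and score untreated wild type once against your historical baseline. That gives 10 to 13 samples instead of 24.

- Run all eight conditions by fibers first, and confirm knockdown in each batch so that failed experiments never reach the microscope. You need mirin-sensitive tract shortening to read the EM rescue as protection, since mirin may also shift forks from repriming toward reversal.
- Crosslink and bank DNA from every condition alongside. Drug-treated wild type plus mirin is the first to add back, since you need it to call the rescue BARD1-specific.
- Fix the count beforehand at 70 to 100 forks per sample, scored blind. In triplicate, that usually resolves 25% versus 10%, but not 25% versus 20%.
- Screen grids briefly and respread sparse or tangled ones. Searching consumes most of the time, so improving enrichment pays off.

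If your facility offers automated tiled acquisition, collect overnight and score offline. That is the better route if you need the full design, although it saves more operator time than beam time. Check it against one previously scored grid first.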